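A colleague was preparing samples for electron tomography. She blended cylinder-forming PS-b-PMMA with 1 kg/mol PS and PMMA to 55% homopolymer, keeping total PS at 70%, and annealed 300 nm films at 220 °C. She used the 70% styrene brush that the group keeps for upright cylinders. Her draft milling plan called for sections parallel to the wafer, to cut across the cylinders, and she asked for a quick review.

That plan probably has the cylinder axis wrong by 90 degrees. Brush rules for neat copolymers can reverse with this much short homopolymer. The small chains are thought to seek the substrate, and horizontal cylinders let the PS matrix and its homopolymer cover the PS-rich brush. Expect lying cylinders, even through 300 nm. A PMMA-rich lamellar blend should instead mostly stand, giving both homopolymers access. The evidence is limited, so first cut two sections normal to the wafer, at right angles to each other, and inspect them down to the brush.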